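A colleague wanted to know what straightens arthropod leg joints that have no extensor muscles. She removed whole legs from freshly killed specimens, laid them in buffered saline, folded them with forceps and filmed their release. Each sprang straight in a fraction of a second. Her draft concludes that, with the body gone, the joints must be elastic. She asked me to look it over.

Recordings like these can arise in two ways. A joint may contain a spring, or a narrow coxa (the basal segment) may trap hemolymph, so that folding pressurizes the leg and the fluid pushes it straight. Detachment removes only the trunk's pressure and cannot separate the two.

I recommend inspecting the coxal opening of a fresh leg, then filming equal bends before and after removing the coxa. An abrupt slowing from a fraction of a second to several seconds points to pressure inside the leg, as appears to occur in a millipede. She should next isolate one joint by cutting both neighboring segments at mid-length, leaving the ends open. Fast extension now supports elasticity, as in a stone centipede. If cutting the ventral membrane while sparing the dorsal hinge stops it, that membrane is the likely spring.

For now, the draft can claim passive extension independent of trunk pressure. These criteria rest on limited, qualitative evidence, and cutting injures tissue, so confirmation requires measuring torque across joint angles at controlled pressures.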